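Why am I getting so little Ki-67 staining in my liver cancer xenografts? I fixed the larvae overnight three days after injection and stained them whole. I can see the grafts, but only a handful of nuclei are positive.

My best bet is that the antibody isn't reaching its target, since Ki-67 is a nuclear antigen and compact grafts in whole larvae are hard to penetrate after overnight fixation. Look through a confocal stack with DAPI first. Positives confined to the rim suggest poor penetration, uniformly faint staining suggests masking or the antibody, and a few bright nuclei at all depths suggest proliferation really is low.

1. For poor penetration, permeabilise in acetone for 7 to 10 minutes at −20 °C and use 0.5 to 1% Triton X-100 in the block and washes. Give the primary two to three days at 4 °C with rocking, and the secondary a full night.

2. For epitope masking, heat the larvae in 150 mM Tris-HCl, pH 9, at 70 °C for 15 minutes before the acetone step. This is worth trying on any spare fixed larvae. Next time, fix in fresh 4% formaldehyde for about two hours at room temperature.

3. The antibody may be unsuitable or too dilute. Use one validated for human Ki-67 immunofluorescence, such as MIB-1 or SP6, starting around 1:100. Fix and stain growing cultured cells alongside, and expect most to be positive. If they aren't, sort out the staining before using more fish.

4. The cells may have stopped cycling, which can happen in the yolk or at 28 °C. Growth in the yolk varies between labs and lines, so if you injected there, test the same cells in the perivitelline space alongside. Hold the larvae at 34 °C, and compare days 1 and 3.

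5. The graft may contain few living cells. Membrane dyes such as DiI persist in debris and macrophages, so if that is your label, check for intact nuclei with a human-specific marker and add cleaved caspase-3.

If whole mounts remain ambiguous, cut 10 µm cryosections and stain after citrate retrieval, which removes the penetration problem. Plenty of positives there means the whole-mount protocol was at fault. Score Ki-67 as a percentage of human nuclei, because a handful can be a respectable fraction of a small graft.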